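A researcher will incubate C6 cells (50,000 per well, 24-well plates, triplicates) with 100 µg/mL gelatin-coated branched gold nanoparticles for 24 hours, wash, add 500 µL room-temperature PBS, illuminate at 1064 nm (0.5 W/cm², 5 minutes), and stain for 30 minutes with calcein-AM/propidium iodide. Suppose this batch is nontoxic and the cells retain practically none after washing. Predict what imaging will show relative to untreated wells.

The illuminated wells will look essentially like the untreated wells, with nearly all cells attached and green with calcein, only occasional red nuclei, and no zone of death under the beam.

Photothermal killing requires an absorber to turn light into heat. Washing removes practically all the gold, and the preceding incubation does no harm because the batch is nontoxic.

Water does absorb weakly at 1064 nm, so it is worth estimating whether the PBS alone could get hot enough. In a well of about 1.9 cm², 500 µL is roughly 2.6 mm deep and absorbs around 3 to 4% of the light. Illuminating the whole well delivers about 285 J in five minutes, of which roughly 10 J is absorbed. Even with no heat loss, that warms the liquid by only about 5°C. Starting from room temperature, it stays below 37°C and far below the upper 40s needed to kill within minutes.

The cells therefore keep their esterase activity and intact membranes, retaining calcein and excluding propidium iodide.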